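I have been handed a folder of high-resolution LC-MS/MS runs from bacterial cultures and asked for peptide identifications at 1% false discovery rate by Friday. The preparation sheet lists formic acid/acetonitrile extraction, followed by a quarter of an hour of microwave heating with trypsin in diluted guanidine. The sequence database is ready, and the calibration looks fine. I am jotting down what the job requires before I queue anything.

Trypsin had little time and harsh conditions, so I should assume that heavily miscleaved peptides may be the majority. My habitual allowance of two missed cleavages could cost me over half the identifications. I cannot test that by reading the default output, since it contains only what I permitted.

I need a view that is independent of the search. I will convert every fragmented precursor to neutral mass, multiplying its charge by (m/z − 1.0073). If something like half lie above 3,000 Da, I will suspect partial digestion, even if the average charge is an ordinary 3+.

My first search will permit five missed cleavages and about 6,000 Da, with length and charge caps raised accordingly. On a few typical files I will repeat it at four, three and two, keeping everything else fixed. I anticipate two to three times as many peptides at five as at two, although support for that figure is narrow and my own counts must decide. If they have not levelled off, I will try six and beyond, then use the lowest value near the plateau throughout.

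Before delivery, I will check the added peptides' uncut sites, their separation from decoys and some isotope envelopes.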